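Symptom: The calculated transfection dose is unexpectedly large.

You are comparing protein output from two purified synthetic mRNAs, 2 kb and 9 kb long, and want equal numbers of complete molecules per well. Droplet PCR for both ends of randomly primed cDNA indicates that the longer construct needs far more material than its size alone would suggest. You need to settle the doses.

Remeasure before increasing the dose, because hexamer or oligo(dT) priming can make long, intact RNA appear fragmented. Use one-step RT-ddPCR, which can roughly agree with electrophoresis even at 9 kb. Base doses on Poisson-corrected linked copies per droplet, ln[z/(xy)], where x and y are each assay's negative fraction and z is the double-negative fraction.

For overlapping cellular transcripts within about 3 kb, choose tube synthesis with SuperScript IV and one gene-specific 3′ primer instead.

Either workflow may undercount, and nobody knows why laboratories disagree, so check yours against RNA of known integrity.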